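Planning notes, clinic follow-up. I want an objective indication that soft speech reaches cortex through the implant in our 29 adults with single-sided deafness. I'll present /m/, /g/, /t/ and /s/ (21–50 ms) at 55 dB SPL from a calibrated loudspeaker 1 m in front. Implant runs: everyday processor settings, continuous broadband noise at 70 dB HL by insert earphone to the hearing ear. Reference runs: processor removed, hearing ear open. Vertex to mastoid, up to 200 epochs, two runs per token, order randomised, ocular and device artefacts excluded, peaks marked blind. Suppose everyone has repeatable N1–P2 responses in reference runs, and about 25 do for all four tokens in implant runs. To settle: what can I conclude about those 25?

Let's follow the sound from the loudspeaker. It reaches both the processor microphone and the hearing ear, so our first question is whether the hearing ear could produce the response. On that route, a 55 dB SPL token is attenuated by the insert and then meets continuous noise at 70 dB HL. We would need the token to stand out from that noise, yet it should be buried, by a rough estimate tens of decibels down. That makes a repeatable response through this ear unlikely. The noise itself isn't time-locked to the tokens, so it won't average into an N1–P2. Little should escape the insert to reach the processor, and bone conduction delivers it to a deaf cochlea.

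Next, the processor turns the token into current pulses, which can reach our electrodes without involving the brain. Could we mistake that for a response? These tokens last only 21–50 ms, whereas N1 arrives around 100 ms and P2 around 180 ms. An artefact would have to outlast stimulation considerably, survive exclusion and imitate both peaks, which is also unlikely.

Finally, we follow the neural signal to cortex and into the average. Noise in the other ear can reduce its amplitude centrally, and a small response may be lost in 200 epochs. That could contribute to the four incomplete results, but it would not create the 25 positive ones. The reference runs show that everyone can generate a recordable response.

So we can conclude that in those 25, about 86% of the group, all four tokens at 55 dB SPL evoke cortical activity through the implant at everyday settings. That is the objective evidence of detection you wanted, although it doesn't establish discrimination or understanding. For the other four, we would check aided thresholds and maps for the missing tokens before calling them inaudible.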